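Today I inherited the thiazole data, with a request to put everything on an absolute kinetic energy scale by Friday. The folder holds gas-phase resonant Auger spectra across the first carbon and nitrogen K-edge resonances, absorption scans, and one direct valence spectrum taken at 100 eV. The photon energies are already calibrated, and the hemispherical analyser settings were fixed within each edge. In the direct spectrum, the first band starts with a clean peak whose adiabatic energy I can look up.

I am tempted to use that peak everywhere, but would I recognise it on resonance? The nuclei move before the core hole decays, so the vibrational intensities can be quite different. The origin will keep its binding energy, yet it may fade beside an excited level. If I pick that level, my kinetic energies will be too high by perhaps one to a few tenths of an eV, and the error will vary with photon energy. Aligning edges or fitting the direct progression will not rescue me, since both can change.

What I need most is a band that keeps its shape, even a fairly broad one.

1. I will calibrate the 100 eV spectrum on the adiabatic origin, which is safe there.
2. At matched resolution, I will lay each isolated participator (one-hole) band over its direct counterpart, with height and offset free, for every photon energy.
3. I will pick the least changed band that still has a recognisable peak. I must choose separately for each edge, because an orbital with little density on nitrogen may give a weak band there. If the first origin stays unmistakable, I can still use it.
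4. I will read BE_ref from the same feature in the direct spectrum. A maximum gets the energy of that maximum, which need not be the adiabatic value.
5. I will measure KE_ref in each resonant spectrum and shift its whole axis by Δ = (hν − BE_ref) − KE_ref.

The grounds for this approach are qualitative and come from one molecule, so I want my own checks. If Δ tracks the absorption scan, my reference is probably moving. Any distorted band should also show nothing below its adiabatic binding energy beyond broadening and hot bands.

My error bars must include the precision of BE_ref and leftover shape changes. If every band distorts, I will ask for calibrant gas or off-resonance runs with identical analyser settings.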